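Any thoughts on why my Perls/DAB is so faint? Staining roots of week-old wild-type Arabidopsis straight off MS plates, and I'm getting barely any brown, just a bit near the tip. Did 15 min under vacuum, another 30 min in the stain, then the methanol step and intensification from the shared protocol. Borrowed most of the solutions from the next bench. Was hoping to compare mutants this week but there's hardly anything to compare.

My best bet is tired borrowed reagents, though young wild-type roots hold little iron and can stain modestly.

1. Replace the peroxide first, then the DAB, since both deteriorate. Intensify in fresh 0.025% DAB, 0.005% H2O2 and 0.005% CoCl2 in 0.1 M phosphate buffer, pH 7.4.
2. Mix equal volumes of fresh 4% potassium ferrocyanide and 4% HCl just before use. Your staining times are fine.
3. Wash well in phosphate buffer after the methanol step, then develop by eye for up to 30 minutes.

Compare old and fresh solutions side by side, including embryos dissected from imbibed seeds as positive controls. If embryos darken but roots stay pale, the chemistry works, so try two days on 200 µM Fe-EDTA. Develop all genotypes together for the same time.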